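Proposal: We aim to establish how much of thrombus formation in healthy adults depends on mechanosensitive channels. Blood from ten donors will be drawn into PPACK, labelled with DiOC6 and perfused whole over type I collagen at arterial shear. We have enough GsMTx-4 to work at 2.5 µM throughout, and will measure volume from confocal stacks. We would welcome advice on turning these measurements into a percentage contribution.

Review: The percentage will depend on a single inhibitor standing for a single class of target. Inhibitors often reach other proteins that feed the same readout, and the two effects then arrive as one number. Aminooxyacetate, meant to stop bacteria making hydrogen sulfide, can actually raise their output, probably because it also inhibits related enzymes that consume the gas. The direction of the error depends on what the unintended target does.

Here that target helps the outcome along. P2X1, an ATP-gated channel, stays functional in whole blood and promotes thrombus growth, and 2.5 µM GsMTx-4 lowers its calcium responses by about 40%. A comparison with vehicle could therefore exaggerate the role of mechanosensing.

I recommend dividing each donation into four solvent-matched arms: vehicle, GsMTx-4, 1 µM NF449 to block P2X1, and both drugs. Confirm beforehand that NF449 abolishes the calcium response to 10 µM α,β-methylene ATP in washed platelets with external calcium and 0.32 U/mL apyrase. For each donor, calculate 100 × (1 − volume with both drugs/volume with NF449 alone), and report it as the percentage sensitive to GsMTx-4 when P2X1 is blocked.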